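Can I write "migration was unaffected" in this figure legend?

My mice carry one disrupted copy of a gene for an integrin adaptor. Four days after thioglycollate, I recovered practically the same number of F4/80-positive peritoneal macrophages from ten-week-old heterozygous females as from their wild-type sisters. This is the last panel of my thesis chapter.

**Best answer:** You can't yet. Equal late counts can completely mask defective migration, plausibly because slow cells both enter and exit less readily.

On day 4, randomize both genotypes to intraperitoneal lipopolysaccharide (1.25 µg) or PBS, and count lavage macrophages four hours afterward. Confirm that wild-type numbers drop, then compare the proportional drops through the genotype-by-treatment interaction on log counts. Regardless of the outcome, run transwells with and without MCP-1 on cells unexposed to lipopolysaccharide. Write "unaffected" only when both assays' confidence intervals sit inside your predefined equivalence margins.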